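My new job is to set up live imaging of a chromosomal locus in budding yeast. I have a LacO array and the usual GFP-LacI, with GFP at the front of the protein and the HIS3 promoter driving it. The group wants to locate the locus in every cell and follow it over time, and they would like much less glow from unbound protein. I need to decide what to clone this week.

I should put GFP-LacI under the weak REV1 promoter and leave it without a degron. Destroying the surplus with a CLN2 PEST tag sounds just as good, and would take the glow down about tenfold. But I would get spots with only about a fifteenth of the brightness that the weakly expressed stable protein gives against a similar glow. Looking at background alone, I would never tell the two designs apart.

Perhaps bound LacI gets degraded off the array, or perhaps part of the fluorescent protein cannot bind. That question is open, and the promoter swap helps either way.

If the group later needs very little protein, I can use stable LacI with C-terminal GFP, still under REV1, and an array of 32 symmetric operators with Abf1 sites flanking each pair. That stays near its maximum brightness down to an estimated 30 nM, in haploids and diploids. Longer symmetric arrays are hard to build because the plasmids are unstable.

For now, our existing array will do, and I will clone the promoter swap.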